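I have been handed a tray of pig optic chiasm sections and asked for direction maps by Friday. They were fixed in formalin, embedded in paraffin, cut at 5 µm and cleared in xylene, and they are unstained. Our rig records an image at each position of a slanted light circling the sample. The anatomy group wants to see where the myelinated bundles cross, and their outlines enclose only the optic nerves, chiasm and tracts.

Do I need recuts? Removing wax causes trouble when the question concerns gray matter, whose orientations fade into noise in cleared, unstained tissue and return only partly with staining. Had they outlined the neighboring hypothalamus, I would request sections still in paraffin. But everything inside these outlines is white matter, which remains measurable after xylene. I will use the tray as delivered.

First I will clean the glass, because dust creates artifacts. I will tilt the illumination to about 45°, choose an exposure on these slides, and keep it fixed while collecting 36 frames, 10° apart. I also need a diffuser frame at every position, blurred and normalized, to divide the matching tissue frame by.

For each pixel, I will pair intensity peaks about half a turn apart and calculate (φ₁ + φ₂)/2, modulo 180°. I must retain multiple pairs, since those mark the crossings they want. As a check, directions within each nerve should follow its length.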